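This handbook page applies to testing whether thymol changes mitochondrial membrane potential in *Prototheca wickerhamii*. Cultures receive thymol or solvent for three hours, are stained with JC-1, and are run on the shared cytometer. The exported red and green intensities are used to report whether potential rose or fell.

1. Stain a CCCP control alongside every run. This uncoupler should depolarize cells, yet in this species it can raise red/green, mimicking hyperpolarization. Evidence is limited, so check your strain.
2. Subtract background and calculate F = sample ratio/vehicle ratio, giving all tubes one baseline.
3. Read CCCP first, because only an F clearly below 1 supports the conventional reading. Otherwise, report at most possible mitochondrial perturbation of unknown direction.
4. Never invert the scale, since staining may not follow potential.
5. Confirm any direction with another uncoupler-validated probe, because JC-1 alone is provisional.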